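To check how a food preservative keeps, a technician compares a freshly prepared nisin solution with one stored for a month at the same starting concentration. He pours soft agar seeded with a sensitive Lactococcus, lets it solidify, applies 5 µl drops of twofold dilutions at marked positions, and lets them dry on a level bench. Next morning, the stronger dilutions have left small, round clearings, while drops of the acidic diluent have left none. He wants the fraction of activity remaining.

The calculation depends on each clearing belonging to the drop placed there, so first consider how that link could break. When a poorly diffusing peptide is already lying on a plate, pouring molten agar over it can apparently sweep it into streaks and remote patches. Location then becomes an unreliable guide to origin.

Here the overlay was solid before any nisin arrived, and the drops dried in place. No pour could have moved them. Each clearing can be assigned to its own drop, and the ordinary endpoint calculation applies.

Let A be the activity per unit volume of an undiluted solution. Dilution by a factor D gives A/D. With equal drop volumes on the same lawn, clearing occurs whenever A/D reaches a common threshold T. At the greatest dilution that still clears, A/D is approximately T, so A is approximately T × D. Taking the ratio for two solutions cancels the unknown threshold.

1. Confirm that the lawn is even and that the diluent has not inhibited it. This matters because mild acid alone can prevent growth. His diluent drops pass.
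2. Choose one criterion, such as complete clearing beneath the drop, and use it for both solutions.
3. Read each series from strongest to weakest and record the largest dilution factor meeting that criterion. If every drop clears, extend the series.
4. Calculate arbitrary units per milliliter as D × 1,000/5, or 200 × D.
5. Calculate the fraction remaining as D for the stored solution divided by D for the fresh one.
6. Repeat with independently prepared dilutions. A twofold series resolves activity only to about a factor of two, so a single difference of one step is weak evidence of loss.

He can report that ratio directly. There is no reason to give each drop its own plate or to repeat the assay with different pouring directions.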